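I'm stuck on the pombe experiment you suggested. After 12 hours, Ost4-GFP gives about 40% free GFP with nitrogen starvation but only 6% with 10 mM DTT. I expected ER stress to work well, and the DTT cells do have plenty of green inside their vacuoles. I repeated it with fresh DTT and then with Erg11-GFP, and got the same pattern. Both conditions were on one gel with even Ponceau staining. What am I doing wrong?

Probably nothing. My best bet is that DTT is impairing vacuolar proteolysis, so the reporter arrives but stays uncut. Free GFP requires both delivery and digestion, and a strong reductant can interfere with the folding and maturation of disulfide-containing vacuolar proteases. That would explain green vacuoles with both reporters, and DTT could even be your stronger inducer despite the 6%. The protease block is unproven in pombe, so check it. This caveat should have come with the suggestion.

Starvation may also really be the stronger stimulus, and it raises protease levels. A small fraction of GFP concentrated in vacuoles can look impressive. Less likely, the green is autofluorescence or ER wrapped around vacuoles, which an untagged strain and confocal sections with FM4-64 will settle.

The quickest test is to compare starvation alone, DTT alone and starvation plus 10 mM DTT, imaging and blotting each. If adding DTT suppresses cleavage while vacuoles still fill, digestion is the problem. Also wash some DTT-treated cells into fresh medium and sample at zero, two and four hours. Free GFP rising at the expense of the fusion supports that explanation. Leave out cycloheximide, since recovery may need new proteases. If starvation plus DTT cleaves normally, your 6% probably reflects modest delivery, and a longer time course is worth trying.

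To rank the treatments, use a readout that needs no digestion. Measure background-corrected vacuolar GFP over whole-cell GFP at matched times, subtracting the untreated value. This is a rough, pH-sensitive estimate. For firmer evidence, use electron microscopy in fsc1Δ, where autophagosomes accumulate unfused. Count those enclosing a membrane ring (presumed ER) per cell, in more than 50 cells per condition. Report cleavage separately.

For a better blot signal, try 1, 2.5, 5 and 10 mM DTT at 6 and 12 hours, since a lower dose may preserve more cleavage. Alongside, try tunicamycin at roughly 0.5 to 2 µg/ml with a DMSO control, as it stresses the ER without being a reductant. Keep starvation as the positive control and include atg5Δ to test autophagy dependence. If you have isp6Δ psp3Δ, it will show you what delivery without digestion looks like.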